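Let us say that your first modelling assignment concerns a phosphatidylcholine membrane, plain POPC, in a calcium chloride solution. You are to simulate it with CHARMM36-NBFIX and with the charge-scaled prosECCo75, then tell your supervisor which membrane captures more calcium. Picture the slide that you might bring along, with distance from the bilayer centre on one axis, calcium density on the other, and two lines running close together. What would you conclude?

Most of you would call it a draw. In fact, NBFIX binds far fewer calcium ions to POPC, and those lines hardly let on. Your slide says how deep the ions are. It doesn't say what they are touching.

You may now be thinking that the missing ions hover at the same depth, wrapped in water. That is only a guess, so keep it out of your conclusions.

Here is what you do. Go through the frames and put one question to every calcium ion: is there a phosphate or carbonyl oxygen within 0.325 nanometres of you? If so, it counts as one bound ion. Make sure that the ions keep hopping on and off, because a stuck ion tells you little about equilibrium. Then average your count and divide by the number of lipids. Repeat at several salt levels, each time measuring the concentration out in the bulk water.

Now draw a new slide, with bound ions per lipid against bulk concentration, and take that one to your supervisor.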